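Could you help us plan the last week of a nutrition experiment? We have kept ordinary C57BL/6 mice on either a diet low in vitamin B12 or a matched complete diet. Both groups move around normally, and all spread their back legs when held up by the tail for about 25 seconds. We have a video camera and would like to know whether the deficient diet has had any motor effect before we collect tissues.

Mild nerve impairment can take minutes to show in a suspended mouse. The legs may remain wide through the first minute or two and then creep together, while most healthy animals hold them apart for six. Your observation therefore establishes only that nothing happened within 25 seconds.

First, seek ethical approval for a longer suspension. Secure each mouse by the tail to a stationary support, with its belly toward the lens, and film six minutes straight through, releasing it if it becomes distressed.

Next, mask the diet labels. At ten-second intervals during minutes 1–2 and 4–5, measure the angle that the heels make with the tail base, discarding frames with climbing or twisting. Average each period for each animal. Your main comparison is the late angle between diets, and subtracting early from late describes the closure.

I know of no validation for dietary deficiency, so trace the angle across every minute and confirm that controls stay wide. Schedule rotarod and nerve conduction tests before tissue collection, because posture can neither prove nor exclude neuropathy.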